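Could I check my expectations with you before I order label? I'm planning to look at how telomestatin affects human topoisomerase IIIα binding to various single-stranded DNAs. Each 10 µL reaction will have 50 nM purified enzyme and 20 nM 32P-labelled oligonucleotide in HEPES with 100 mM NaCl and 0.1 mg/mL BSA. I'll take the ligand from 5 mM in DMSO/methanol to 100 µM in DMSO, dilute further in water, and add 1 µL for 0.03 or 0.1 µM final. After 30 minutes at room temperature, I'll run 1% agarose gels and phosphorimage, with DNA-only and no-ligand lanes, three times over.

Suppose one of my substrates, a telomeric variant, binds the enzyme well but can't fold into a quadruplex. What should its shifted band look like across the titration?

Consider what the variant oligonucleotide encounters in the tube. It enters 100 mM sodium, where a normal telomeric repeat could fold, but it remains an open strand. The enzyme, in 2.5-fold excess, binds that exposed single-stranded DNA. Telomestatin recognises DNA mainly by stacking on a G-quartet, and this strand offers none. Over the 30 minutes, each strand that leaves the enzyme is therefore free to rebind, whereas a foldable one could be captured as a ligand-stabilised quadruplex. Any dissociation during loading and electrophoresis should be the same in every lane.

One possible complication is that a variant retaining some G-runs could meet other strands and form an intermolecular quadruplex. To reduce the shift visibly, a substantial share would have to assemble within half an hour. At 20 nM DNA, in sodium and with enzyme competing for the strands, that is unlikely.

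The enzyme, meanwhile, meets both solvent and free ligand. Going from 100 µM in DMSO to 0.1 µM leaves only 0.1% DMSO and a trace of methanol, too little to be expected to disturb binding. Direct interference by telomestatin would require a tight interaction with the protein or unfolded DNA, since the top dose supplies only two molecules per enzyme and five per strand. Nothing here suggests such an interaction, and the low concentration and BSA make inhibition by aggregates unlikely.

The shifted band should therefore stay at essentially the same position and intensity at 0, 0.03 and 0.1 µM, with no increase in free probe. Quantified as bound signal over total lane signal, the titration should be flat. Alongside a declining shift for a quadruplex-forming substrate, that would support telomestatin acting through DNA folding, making this variant a suitable negative control.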